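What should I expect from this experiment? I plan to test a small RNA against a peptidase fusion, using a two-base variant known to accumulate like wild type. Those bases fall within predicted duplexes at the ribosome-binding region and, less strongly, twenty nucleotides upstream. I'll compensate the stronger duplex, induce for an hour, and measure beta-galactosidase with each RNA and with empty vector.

An unstable variant would be the first worry, but yours accumulates normally. I'm more concerned that the altered bases have two possible duties, because changing a shared part can end both while you account for only one. In the bacterially produced kinase AMPK, replacing one cysteine also eliminates a phosphorylation, making a functional enzyme seem insensitive to drugs.

Your variant may likewise lose the upstream duplex. If repression needs it, expect little rescue, and wild-type RNA may still repress through that untouched site. You could wrongly discard the stronger site, although predictions alone can't say whether both matter.

The same bases can pair at two sites, so test both before rejecting pairing. Search the leader and early coding region for other matches, then add an upstream-compensated reporter and one carrying all four changes. Normalise each to its own empty-vector control. If only the combined reporter obeys the variant and escapes wild type, both sites contribute.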